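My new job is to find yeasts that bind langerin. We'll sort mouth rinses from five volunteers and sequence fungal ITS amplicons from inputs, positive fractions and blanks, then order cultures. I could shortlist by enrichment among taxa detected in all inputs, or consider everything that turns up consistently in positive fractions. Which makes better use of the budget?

The first shortlist is tidier, but it eliminates candidates by how much evidence they leave at one stage. That sort of gate selectively loses small, real cases. On DNA microarrays, raising the score threshold discards true variants merely because they span few probes.

My small cases would be yeasts too scarce to register until sorting concentrates them. Skin yeasts entering during handling might also be collected because they bind. I'd lose both and report too narrow a range of targets. This happens with gut bacteria. For oral fungi it is only my suspicion, which testing the rejects should settle.

So I'll choose the wider search. Taxa missing from inputs get no enrichment score, since I'd be inventing the denominator. If they recur across volunteers' positives and stand above the blanks, I'll order them alongside the high scorers, however foreign to the mouth they seem. Uncertain provenance leaves binding an open question. Each pure culture gets langerin at the sorting concentration, and counts as a specific binder only if mannan, starting at 20 µg/mL, and 10 mM EGTA each inhibit staining.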